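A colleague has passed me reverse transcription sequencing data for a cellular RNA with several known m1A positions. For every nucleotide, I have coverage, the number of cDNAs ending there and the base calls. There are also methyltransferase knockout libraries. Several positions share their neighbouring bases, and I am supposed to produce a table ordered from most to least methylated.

What do these counts actually measure? I can calculate a, the fraction of reads covering the 3′ neighbour that end there, and m, the mismatch fraction at the site. Then s = a + (1 − a)m, which I correct for knockout background. But methylated molecules that were copied faithfully never enter that total. Thus s is occupancy multiplied by an unknown chance of detection.

I am tempted to let that chance cancel between positions with the same neighbours. It need not cancel: one may show almost all its methylation while another hides most of it. Short synthetic copies might behave differently again. The evidence for this is slim and offers no universal correction, so I need a direct check.

For now, my table will run in coordinate order, with each occupancy between s and 100%, assuming equal recovery of truncated and read-through cDNA. I will offer no provisional ranking. To get a real one, I will request single-site fragments from the same RNA for isotope-dilution nucleoside LC-MS, and multiply each m1A/A ratio by that fragment's adenosine count.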